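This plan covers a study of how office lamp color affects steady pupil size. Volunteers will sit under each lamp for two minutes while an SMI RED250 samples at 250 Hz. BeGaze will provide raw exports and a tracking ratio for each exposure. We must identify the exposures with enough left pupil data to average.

We will measure left-eye coverage directly, dividing the number of raw samples with a positive diameter and no blink label by the 30,000 expected. We will review low-coverage exposures and exclude any containing a blink over 5,000 ms, a provisional limit.

The tracking ratio is insufficient because SMI does not treat blinks as loss and apparently allows them any length. With dropouts labeled as blinks, an exposure scoring 98% can be missing over a third of one eye's data. How often this happens is uncertain, so we will plot coverage against the ratio.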